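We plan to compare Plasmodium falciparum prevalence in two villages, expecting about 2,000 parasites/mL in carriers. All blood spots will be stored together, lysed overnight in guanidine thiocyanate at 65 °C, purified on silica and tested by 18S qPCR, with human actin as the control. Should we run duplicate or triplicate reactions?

Uneven storage is the usual worry, but your cards share the same conditions. I'd look instead at the step you are running to an extreme without trying less. Useful yield often peaks partway and then falls. In yeast, two strong DNA nicks beside a gene array can add fewer copies than a strong and a moderate one, possibly because simultaneous breaks hinder repair.

Your extreme is lysis time. Both villages could look nearly free of infection, however many wells you run.

For unknown reasons, overnight lysis under these conditions can make scarce parasite DNA undetectable while actin improves. Shake the spots for one hour at 65 °C, then bind, wash and elute immediately. Include a blank and a low-density positive spot in every batch, and distrust the negatives if that positive fails. Then start with duplicates, and judge the need for a third well by the parasite signal in those positives.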